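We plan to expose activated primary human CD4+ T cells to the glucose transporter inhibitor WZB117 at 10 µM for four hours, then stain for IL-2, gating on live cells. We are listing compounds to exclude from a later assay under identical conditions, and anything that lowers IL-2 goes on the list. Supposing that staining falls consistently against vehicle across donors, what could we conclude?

Most people would ask about dead cells diluting the signal, but your gate excludes them. The subtler issue is that a drug with two actions can have both attributed to one. Cycloheximide, used to stimulate growth signalling by raising amino acids, possibly also does so by letting an unstable inhibitory protein disappear.

Similarly, WZB117 can reduce respiration in your cells from 1 µM, well before glycolysis stops near 100 µM. Not every laboratory agrees, and anyone claiming glucose dependence should check both rates.

That error needs a claim about mechanism, though, and your list makes none. Whether IL-2 falls through glucose shortage, reduced respiration or both, the compound is unsuitable for your assay. Conclude that WZB117 lowers IL-2 under these conditions, and put it on the list.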